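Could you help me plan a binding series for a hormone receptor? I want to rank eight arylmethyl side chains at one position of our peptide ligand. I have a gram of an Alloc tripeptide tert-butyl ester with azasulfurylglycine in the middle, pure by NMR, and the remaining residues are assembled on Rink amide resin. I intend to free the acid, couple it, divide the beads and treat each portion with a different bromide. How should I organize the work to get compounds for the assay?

Your series depends on first protecting the sulfonyl-bound hydrazide nitrogen. Otherwise, activation can deliver mainly the fragment's N-terminal residue, leaving most chains without the position you want to vary.

Keep the Alloc and treat your ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. Purify, cleave the ester with TFA/dichloromethane, and couple with DIC/HOBt. Cap, remove Fmoc with piperidine, then divide and alkylate. Evidence covers one peptide family, so confirm intact coupling by LC-MS before dividing.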